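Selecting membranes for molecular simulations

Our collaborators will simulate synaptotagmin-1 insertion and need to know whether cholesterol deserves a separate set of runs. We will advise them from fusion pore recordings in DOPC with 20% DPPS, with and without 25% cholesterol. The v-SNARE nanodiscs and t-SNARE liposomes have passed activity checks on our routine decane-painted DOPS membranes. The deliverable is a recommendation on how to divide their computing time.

Ordinarily we would paint both mixtures from decane, but DPPS does not dissolve adequately in it. Both membranes could then lack the packing barrier, making cholesterol seem irrelevant. Falling back on DOPS has the same defect.

1. Prepare every mixture, including a DOPS control, at 30 mM in water, so that delivery is uniform.
2. Supply protein by adding 1 µL of t-SNARE liposomes per 5 µL.
3. Leave that droplet on the horizontal cup's aperture under vacuum for 60 minutes to deposit it.
4. Mount promptly, rehydrate with trans buffer, and press the cup's top to open the clogged hole.
5. Add cis buffer and reseal using a brush with decane alone, since the lipid is already there.
6. Wash loose material from cis, and check capacitance and baseline noise before introducing nanodiscs.
7. Establish the barrier before advising anyone. With synaptotagmin-1, 0.5 mM free calcium should stabilize pores in DOPS but not cholesterol-free DPPS.
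8. Repeat the cholesterol recordings across independent preparations. That mixture needs its own validation, and final lipid proportions remain unmeasured.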